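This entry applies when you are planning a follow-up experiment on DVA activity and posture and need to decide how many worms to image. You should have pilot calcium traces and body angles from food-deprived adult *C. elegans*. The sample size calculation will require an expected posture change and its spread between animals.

1. Split posture first. During forward crawling in these animals, undulation strengthens and turning weakens on average around DVA peaks, so the nearly flat total would suggest there is little to detect.
2. Rebuild mean-centered angles from the first two wild-type principal components (eigenworms) and restore the means. This isolates undulation, leaving turning as the remainder.
3. Average the summed absolute angles of each mode and of the original posture around peaks. Exclude pauses and reversals, which also raise DVA activity.
4. Size the experiment from each mode's before-and-after differences per animal, since animals are the replicates.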